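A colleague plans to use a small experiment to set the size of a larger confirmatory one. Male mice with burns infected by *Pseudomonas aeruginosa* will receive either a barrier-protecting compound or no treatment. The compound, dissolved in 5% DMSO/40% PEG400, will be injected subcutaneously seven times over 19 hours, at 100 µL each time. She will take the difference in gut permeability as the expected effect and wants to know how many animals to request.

Her calculation would probably leave a properly controlled experiment short of animals. In this model, repeated injections of the vehicle alone roughly halve gut permeability and reduce gut inflammation and spleen counts. Her difference would include that benefit.

She should add a group given vehicle at the same volume, site and schedule, and base her expected effect, Δ, on compound versus vehicle. For 80% power at a two-sided 5% level, she needs about 16 × (SD/Δ)² mice per group, where SD is the within-group standard deviation. If the real effect is half what she assumed, she needs four times as many.

Why the vehicle helps is unsettled. Both solvents inhibit this bacterium in broth and might act in the mouse, but the extra fluid could instead be resuscitating burned animals. The control is the same either way. The cause matters for changing vehicles, which should wait for a drug-free pilot of vehicle, equal-volume saline and no injections. She should base her animal request on the vehicle-matched difference.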